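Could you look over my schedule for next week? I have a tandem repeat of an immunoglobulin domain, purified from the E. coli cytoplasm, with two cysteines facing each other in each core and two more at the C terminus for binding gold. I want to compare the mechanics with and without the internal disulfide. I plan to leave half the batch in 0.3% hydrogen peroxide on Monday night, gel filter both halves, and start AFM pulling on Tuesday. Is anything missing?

On that schedule you would probably compare two mostly reduced samples and conclude that oxidation hardly matters. Core cysteines can resist peroxide for days, probably because the fold keeps it out. You need copper as a catalyst.

Remove any reductant and EDTA, then incubate overnight with 1 mM CuCl₂ plus your 0.3% peroxide. Run one aliquot at 4 °C and another at room temperature, since some domains may need warmth. On Tuesday, add TCEP to 20 mM for 30–60 minutes on ice. This frees the terminal cysteines for gold while sparing well-buried bonds. Gel filter into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA.

Measure conversion before comparing forces. Relative to your untreated half, each disulfide removes about 0.4 nm of contour length per enclosed residue. Divide shortened unfolding steps by all unfolding steps, pulling hard and long enough to open reduced domains too.

These conditions rest on a few titin constructs, and copper with peroxide can damage side chains, so check intact mass and aggregation.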